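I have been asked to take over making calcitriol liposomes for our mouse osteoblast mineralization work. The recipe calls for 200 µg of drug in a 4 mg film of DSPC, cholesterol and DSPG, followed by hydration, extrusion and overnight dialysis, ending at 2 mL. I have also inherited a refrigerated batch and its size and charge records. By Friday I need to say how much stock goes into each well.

If I rushed and called this stock 240 µM, I would overstate every dose roughly fiftyfold. DSPC with cholesterol holds on to about 2% of the calcitriol. Multiplying the unit conversion of 2.4 by 200 µg and 0.02, then dividing by 2 mL, gives only about 5 µM.

Would a cationic lipid help me? No, retention is equally poor with DPTAP. Do I need a rigid bilayer? Nothing in this project requires one, so I will replace DSPC with unsaturated DOPC. That should retain about 60%, giving roughly 145 µM, with similar size and zeta potential. This also means the inherited records cannot tell me the dose.

The evidence behind these fractions is narrow, and our cholesterol content could shift them. I will reserve aliquots before extrusion and after dialysis, measure drug and lipid by reversed-phase chromatography, and compare recoveries after correcting for volume. The refrigerated batch needs a fresh assay too. Each addition will equal target concentration × final well volume / measured stock concentration, and I will include free calcitriol and lipid-matched blanks.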